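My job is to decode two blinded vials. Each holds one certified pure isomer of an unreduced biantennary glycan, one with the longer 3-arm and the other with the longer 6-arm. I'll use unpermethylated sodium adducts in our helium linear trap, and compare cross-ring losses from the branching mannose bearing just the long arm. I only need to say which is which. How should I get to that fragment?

Unreduced sugars exist as two anomers, but those have the same arm linkages, so each vial still has one answer.

I do have a choice of routes, and an ion's past can show up in its spectrum. For reasons not understood, removing the 3-arm last shifts a 1→6 ion's losses of 60, 90 and 120 Da from about 5:3.5:1 to 4:6:1. With a lone unknown, the tallest peak could fool me.

Could it reverse a comparison between these two vials? The 6-arm isomer's ratio of 90 to 60 will be about 0.7 or 1.5, depending on route, while the 3-arm isomer's will be at least 5. The shift may well occur, but the ranking survives it.

I'll simply remove the core and short arm in whichever order gives more signal. The vial with the higher ratio has the longer 3-arm.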